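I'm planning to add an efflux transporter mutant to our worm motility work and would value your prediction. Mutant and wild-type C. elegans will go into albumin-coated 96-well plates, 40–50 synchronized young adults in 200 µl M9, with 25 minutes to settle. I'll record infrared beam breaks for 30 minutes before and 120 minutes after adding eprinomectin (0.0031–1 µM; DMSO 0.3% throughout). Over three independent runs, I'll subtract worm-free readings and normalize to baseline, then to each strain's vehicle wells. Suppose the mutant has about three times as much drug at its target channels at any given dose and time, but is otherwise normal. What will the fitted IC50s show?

Under your assumption, a mutant worm at any dose experiences what a wild-type worm does at three times that dose. Since its channels and locomotion are otherwise normal, its whole response curve should slide along the concentration axis. Subtracting blanks and normalizing to baseline and vehicle preserves that shift.

One concern is that eprinomectin acts progressively, so two hours may not bring the worms to equilibrium. That will make the absolute IC50 depend on your analysis window. It would change the ratio only if the exposure advantage varied with time, and you have specified threefold throughout.

Another is loss of this lipophilic drug to albumin or plastic. A constant fractional loss raises both nominal IC50s equally and cancels in the ratio. Binding would have to change steeply between the two midpoints to distort the comparison substantially, which seems unlikely in identically coated wells.

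The mutant could also fall off the bottom of your dose range, but that would require a wild-type IC50 near or below 10 nM. My rough expectation for a short adult motility assay is tens to a few hundred nanomolar, which leaves room for both curves.

I expect the mutant's fitted IC50 to be about one third of the wild-type value, a leftward shift of roughly 0.5 log units, with similar slope and maximal inhibition. For example, 60 nM in wild type would become about 20 nM. Use the same post-dose window for both strains.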